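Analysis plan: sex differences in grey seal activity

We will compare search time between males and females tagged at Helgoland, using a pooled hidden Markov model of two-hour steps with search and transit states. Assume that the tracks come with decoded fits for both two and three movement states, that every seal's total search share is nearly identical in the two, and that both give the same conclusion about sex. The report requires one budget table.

We will report the two-state budget. A single search state can leave slow, winding movement in transit, to a degree that differs among seals. That affects the choice of model when adding a second search state shifts individual budgets enough to change the conclusions. For these tracks both fits are already in hand, and they agree animal by animal and on the sex comparison. The usual model is therefore sufficient, and no further fitting is scheduled.

We will take the existing two-state labels and count each seal's search, transit and non-diving intervals. Search share will be the number of search intervals divided by the sum of those three counts, with unknown intervals left out and their number stated.

The seal will be the unit of replication. We will estimate the difference in mean search share between males and females with a 95% confidence interval. The table will show one row per animal, followed by a summary for each sex, with search described as putative foraging.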